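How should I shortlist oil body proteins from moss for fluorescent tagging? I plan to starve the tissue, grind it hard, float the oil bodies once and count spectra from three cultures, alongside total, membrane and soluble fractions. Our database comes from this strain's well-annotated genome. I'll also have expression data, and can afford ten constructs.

Missed identifications are the usual fear outside mainstream organisms, but your matched genome largely removes it.

Think instead about the fact that most candidates will be dismissed on a number, without examination. If that number describes only typical positives, the unusual ones vanish together. People using phospho-motif antibodies meet this when they consider only perfect sequence matches, overlooking partial matches that the antibody also detects.

Your tempting number is enrichment. In crude algal preparations, a true and plentiful coat protein can show none against any control, possibly because debris dilutes the floated fraction and coat material escapes into the others. The evidence is narrow and moss may differ, but you could lose your best candidates.

Let abundance be sufficient. Among proteins with two peptides and detection in every replicate, take the top 10% by length-normalized counts, remove obvious contaminants, and fill most slots from the top. Don't demote anything for weak induction or a missing hydrophobic anchor. If droplets stain intact and a known coat protein is abundant, proceed, without turning its ratio into a threshold. Include two or three abundant, unenriched proteins, whose overlap with a neutral lipid stain would confirm the suspicion.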